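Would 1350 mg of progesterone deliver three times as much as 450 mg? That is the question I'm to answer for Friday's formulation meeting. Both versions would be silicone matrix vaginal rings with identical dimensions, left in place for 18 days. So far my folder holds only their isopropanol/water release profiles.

No, and my profiles can't supply the right multiplier either. For silicone progesterone rings like ours, 18-day release in the body is almost constant across 375–1500 mg, while solvent release climbs about threefold.

I need a few rings of each strength, worn for the same time and far from spent. Starting content minus what remains will tell me what came out. If those amounts are similar, I'll model exposure by slowing each profile separately to match its worn result. On Friday I'll recommend assaying used rings before we add any drug.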